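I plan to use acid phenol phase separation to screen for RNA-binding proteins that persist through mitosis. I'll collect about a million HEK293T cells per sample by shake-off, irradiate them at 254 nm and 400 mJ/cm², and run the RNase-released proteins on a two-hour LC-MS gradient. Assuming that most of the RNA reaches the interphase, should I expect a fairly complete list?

Your forecast uses the recovery of one component to predict the recovery of another. That is unsafe whenever a large object can be retrieved by a handful of its many attachments. The object comes back whether nearly all of them hold or hardly any do.

A transcript behaves that way, since a few crosslinked proteins can take it to the interphase. UV probably leaves most of the bound protein unlinked, and phenol strips that away. With a million cells, I'd expect a list dominated by abundant or easily crosslinked binders, and you might mistake the gaps for proteins that leave RNA in mitosis.

You should recover much more protein with 0.1% formaldehyde in PBS for 10 minutes at room temperature, quenched with 125 mM glycine for 5 minutes. In HEK293T, this capture remains RNase-dependent and keeps out actin and histone H3, though that rests on only a few markers. Measure the gain by blotting equal fractions beside UV, uncrosslinked and no-RNase samples. Then screen with formaldehyde, and use UV to ask whether your best candidates touch RNA directly.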